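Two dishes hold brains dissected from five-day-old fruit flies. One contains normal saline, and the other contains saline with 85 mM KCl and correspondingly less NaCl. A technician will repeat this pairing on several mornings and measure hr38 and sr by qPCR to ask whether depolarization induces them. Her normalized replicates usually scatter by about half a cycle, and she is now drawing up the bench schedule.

Each PCR cycle ideally doubles the product, so an F-fold induction shifts detection by log2(F) cycles.

F depends on how much mRNA accumulates before lysis. Optogenetic or thermogenetic firing builds a clear signal within the customary hour, but induction by KCl lags, for unknown reasons. At that point, expect roughly log2(2.5) = 1.3 cycles for hr38 and log2(1.5) = 0.6 for sr, the latter barely exceeding her scatter. Stress genes dominate this early response.

Raising F therefore requires more time. She should incubate both dishes for about 90 minutes, then lyse immediately.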